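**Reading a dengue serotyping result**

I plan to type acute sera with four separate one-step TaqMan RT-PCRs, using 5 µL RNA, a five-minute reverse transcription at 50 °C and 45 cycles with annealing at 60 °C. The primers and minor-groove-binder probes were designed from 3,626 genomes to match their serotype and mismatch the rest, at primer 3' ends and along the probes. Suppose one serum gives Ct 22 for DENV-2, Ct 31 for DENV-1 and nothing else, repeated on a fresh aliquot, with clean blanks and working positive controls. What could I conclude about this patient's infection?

Serotyping by TaqMan relies on enough viral RNA being present and on each assay's target differing sufficiently from the other serotypes. Acute serum is the material such assays are intended for, and both signals fall well within the useful range. With similar efficiencies, the nine-cycle gap corresponds to roughly 500-fold less DENV-1 than DENV-2.

The main question is whether abundant DENV-2 could produce the weaker signal by cross-reaction. That would require the DENV-1 assay to detect it at about 0.2% of the matched level. A single primer mismatch could allow that much, particularly during reverse transcription at 50 °C. Here, however, the primers mismatch at their 3' ends and the probe must also bind a mismatched product at 60 °C. Mispriming does not change the sequence between the primers, and short minor-groove-binder probes discriminate strongly against mismatches. Dengue serotypes differ at roughly 30% of nucleotides, and a design based on 3,626 genomes makes it unlikely that an ordinary DENV-2 strain would pass all these barriers. Separate reactions also exclude dye bleed-through between assays and competition for reagents.

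Contamination is the other candidate. Sporadic carryover is unlikely to reproduce Ct 31 in a fresh aliquot while leaving the blanks clean. Contamination of the original serum tube would survive that repeat, but nothing described suggests it.

The best reading is therefore a concurrent DENV-2 and DENV-1 infection, with DENV-2 predominant by roughly two to three orders of magnitude and no DENV-3 or DENV-4 detected. A long-past DENV-1 infection would leave antibodies but no circulating RNA. The exact ratio would need standard curves, and the result does not establish which virus came first or how severe the illness will be. Sequencing the DENV-1 product would provide independent confirmation if the case is to be formally reported.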